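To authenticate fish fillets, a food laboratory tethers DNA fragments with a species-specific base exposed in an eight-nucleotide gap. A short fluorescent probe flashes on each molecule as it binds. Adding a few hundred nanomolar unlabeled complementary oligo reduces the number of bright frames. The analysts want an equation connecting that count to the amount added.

Bright frames scale as event frequency f times mean dwell τ. Blocking empty gaps lowers only f. However, competitor at concentration C may also remove bound probes, even without a toehold. Independent exit rates add, giving the trial model 1/τ = 1/τ₀ + kC, where τ₀ is the competitor-free dwell. Therefore, counts scale as f(C)τ₀/(1 + kCτ₀).

Expect both factors to fall. Measure each across 0–600 nM, separately for matched and mismatched oligos, and fit k. Findings vary among laboratories, so check your slope and set k to zero if dwell stays constant.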